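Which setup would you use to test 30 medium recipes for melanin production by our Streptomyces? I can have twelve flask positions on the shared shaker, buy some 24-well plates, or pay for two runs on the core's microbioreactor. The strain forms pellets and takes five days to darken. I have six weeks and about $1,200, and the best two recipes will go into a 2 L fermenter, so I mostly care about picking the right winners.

I'd screen in 24-well plates, then choose the winners in flasks. Pellets and melanin interfere with the microbioreactor's optical readings, so I'd only use it if you need pH control or feeding.

- In weeks 1 and 2, run all 30 recipes in triplicate in square deep-well plates (2.5 mL, 28 to 30 °C, 250 to 300 rpm), with low-evaporation covers and one spore stock. A few glass beads limit clumping.
- In weeks 3 and 4, test the best six twice in duplicate baffled flasks (50 mL in 250 mL).
- Use week 5 to confirm the top three, leaving one week spare.

Read supernatants at 400 nm on days 5 and 7 against incubated, uninoculated media, since some recipes darken by themselves. If plate replicates disagree badly, screen everything in three flask rounds with a shared reference recipe.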